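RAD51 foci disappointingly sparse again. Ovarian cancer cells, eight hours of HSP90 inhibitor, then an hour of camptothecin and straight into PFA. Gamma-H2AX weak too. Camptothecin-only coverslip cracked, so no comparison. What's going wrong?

My best bet is that the HSP90 inhibitor is doing its job, and the early fixation is making things worse. HSP90 inhibition depletes BRCA2 and RAD51, but weak gamma-H2AX suggests you also have little damage or signalling.

1. Fixation is too early. RAD51 foci usually build over several hours. Give 1 µM camptothecin for an hour, wash out, and fix at zero, three and six hours, keeping the HSP90 inhibitor present.
2. Too few cells are replicating. Camptothecin needs active forks to make breaks, and pretreatment may suppress replication. Add 10 µM EdU for 20 minutes before camptothecin and score positive nuclei. If few label, reduce the pretreatment.
3. The response really is suppressed. ATR and CHK1 also depend on HSP90. Blot for RAD51, BRCA2 and CHK1 at eight hours.
4. The drug or staining failed. Dilute fresh camptothecin just before use, since it loses activity in medium. If diffuse RAD51 hides foci, pre-extract with cold 0.2% Triton for one to two minutes.

Repeat with vehicle, each drug alone and the combination, on duplicate coverslips. Weak camptothecin-only staining points to technique, while good control foci that disappear in pretreated, EdU-positive cells support real suppression. If replication is badly reduced, use 5 to 10 Gy irradiation, fix four hours later and score cyclin A-positive cells.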